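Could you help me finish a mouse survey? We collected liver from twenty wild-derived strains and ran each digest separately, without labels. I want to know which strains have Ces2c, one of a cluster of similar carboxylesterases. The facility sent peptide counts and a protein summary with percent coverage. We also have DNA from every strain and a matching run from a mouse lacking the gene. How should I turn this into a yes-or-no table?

Work from the peptide file, because the summary's coverage probably includes sequence shared with other carboxylesterases.

1. Keep peptides exclusive to Ces2c and inspect them in your negative mouse. Several may appear despite the missing gene, which would make two peptides too lax for "yes" and zero too strict for "no".

2. Mark all residues these peptides cover anywhere in the dataset. Calculate the percentage of those residues covered in each strain.

3. Select non-overlapping exclusive peptides along the protein, compare each across strains, and plot their mean count against coverage.

4. Divide the strains at the gap. Enter "yes" for strong counts with almost full coverage, and "probably no" for sparse, trace signal. Leave the rest open, especially strong but partial signal, which could reflect a divergent wild allele. Without a gap, tabulate abundance instead.

5. Verify that an abundant carboxylesterase expected in every strain holds steady. Otherwise, investigate loading and run quality.

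6. Sequence representatives of both groups. This scoring is only lightly validated, and a barely expressed gene can look like a missing one.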